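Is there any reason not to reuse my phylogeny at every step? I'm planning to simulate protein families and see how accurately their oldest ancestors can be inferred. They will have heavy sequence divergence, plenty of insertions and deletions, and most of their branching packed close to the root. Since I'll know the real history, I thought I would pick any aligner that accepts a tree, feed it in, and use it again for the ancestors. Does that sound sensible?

Use it for the reconstruction, certainly. At the alignment step, its effect depends on the program.

For the kind of family you describe, PAGAN and Clustal Omega produce poorer near-root ancestors when they get the true tree. Nearly every other node gets better, so an overall score can look reassuring while your actual targets suffer. PRANK goes the other way and picks up around ten percentage points near the root. MUSCLE hardly responds.

Accepting a tree is also a poor basis for choosing the program. The best deep ancestors come from MAFFT L-INS-i and E-INS-i, which outperform even the phylogeny-aware PRANK and PAGAN there. Stay away from default FSA, whose stretched-out alignments put many false residues into ancestors.

For your side comparisons, give PRANK the tree and leave it out of PAGAN and Clustal Omega. For the main analysis, align with L-INS-i (E-INS-i for multidomain sequences) and send the untouched alignment to FastML, using marginal reconstruction, maximum-likelihood indels and a 0.50 nongap probability cut-off.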